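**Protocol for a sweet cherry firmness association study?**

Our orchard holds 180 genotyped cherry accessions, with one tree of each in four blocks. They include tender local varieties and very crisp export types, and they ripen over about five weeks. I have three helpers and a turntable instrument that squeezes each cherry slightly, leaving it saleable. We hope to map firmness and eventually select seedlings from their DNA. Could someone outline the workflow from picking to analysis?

**Best answer:** Add separate hand ratings of skin and flesh, and treat them as your main phenotypes until the turntable shows it can equal them. In strawberry, such ratings can expose much more genetic variation than non-destructive compression, possibly because compression confounds the two tissues with fruit size and turgor. That rests on limited evidence and may not transfer to cherry, which makes step 5 essential.

1. **Train all three helpers together.** Skin runs from 1 (very fragile) to 9 (very strong), and flesh from 1 (very soft) to 9 (very firm). Standardize a rub for skin and a gentle squeeze for flesh, checking on contrasting varieties that these motions distinguish cherries.

2. **Assess ripe fruit the day it is picked.** Three fruits per tree is a starting point borrowed from strawberry plots. Log both ratings, the helper and the date for every cherry.

3. **Use the turntable before rating,** since handling can soften fruit.

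4. **Adjust each trait separately.** Fit rating = accession + picking date + helper + error, with accession fixed and date and helper random. Check those random terms and block by likelihood ratio tests, as date can soak up block differences. Take the adjusted accession means into mapping, weighted by replication.

5. **Compare the measurements genetically.** Compute H² = Vg/(Vg + Ve/r), where Vg is genotypic variance, Ve is residual variance and r is the replicate count. Next, make about 100 random 80:20 divisions of the accessions, train a genomic model on the larger part, and correlate its predictions with the smaller part's means. Retire the ratings only if the instrument ties or wins on both criteria. A positive correlation between readings and ratings cannot settle this.

6. **Select seedlings by genomic prediction** if many loci turn out to contribute.

Ratings may separate your crispest types poorly, and extra fruit or steadier temperatures might help the turntable. A destructive penetrometer is a different measurement and deserves a try if you can spare cherries.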